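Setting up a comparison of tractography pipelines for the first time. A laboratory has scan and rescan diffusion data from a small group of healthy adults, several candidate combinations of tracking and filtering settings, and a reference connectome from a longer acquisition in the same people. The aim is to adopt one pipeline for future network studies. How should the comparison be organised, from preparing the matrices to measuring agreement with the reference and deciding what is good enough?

Choose the pipeline that agrees well with the reference while giving repeatable results that still distinguish individuals, and write down those criteria first.

Keep preprocessing, parcellation, streamline count and edge definition constant. Check node order, symmetrise, zero the diagonals and normalise total weight. Compare matrices both unthresholded and at matched densities, say 10, 15 and 20%, because density drives most graph measures.

Against each person's reference, calculate Dice overlap for edge presence, Spearman correlation for weights on edges present in either matrix, and correlation of regional strength. Break these down by connection length and within versus between hemispheres, since easy short edges flatter the totals. The reference also favours pipelines resembling its own, so rebuild it with a second method and see whether the ranking holds.

For scan and rescan, calculate absolute-agreement intraclass correlations (ICCs) for the measures you plan to study, and check that each scan best matches its own rescan. Running tracking twice on one scan shows how much variation is purely algorithmic.

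An ICC above 0.75 is conventionally good, but reference agreement has no universal cutoff. Look for agreement approaching the scan-rescan level, and measurement error small enough for your expected effects and sample sizes. Bootstrap paired pipeline differences over participants, as edges aren't independent. With a small group, ties are likely, so take the simplest of the leaders and freeze its settings and software versions.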